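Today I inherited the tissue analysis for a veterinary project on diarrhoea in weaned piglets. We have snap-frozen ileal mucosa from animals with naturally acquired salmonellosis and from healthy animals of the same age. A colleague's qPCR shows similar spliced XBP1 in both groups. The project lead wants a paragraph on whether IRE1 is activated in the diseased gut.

A spliced XBP1 measurement reflects two enzymes, IRE1 and the ligase RTCB. If infection lowers RTCB, the product could stay level while IRE1 is phosphorylated and signalling to JNK. For now, I can only write "undetermined".

I will homogenise the mucosa with phosphatase inhibitors and blot total IRE1 and the phosphosite corresponding to human Ser724, validating the band by knockdown in pig cells. Each animal's phospho/total ratio gets divided by the healthy mean, with variation between animals setting my threshold. RTCB and phospho/total JNK will come from those same extracts.

A consistent phosphorylation increase would support activation, and I would state the splicing result separately. If neither moves and my controls work, I will report no detectable activation at sampling. These tissues may miss an early peak, and inflammation activates JNK by other routes. Settling either point needs cultured cells sampled from 1 hour, with IRE1 knockdown.

The mismatch is known from HeLa cells, and other evidence is conflicting, so I have to check it in ileum before offering it as an explanation.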